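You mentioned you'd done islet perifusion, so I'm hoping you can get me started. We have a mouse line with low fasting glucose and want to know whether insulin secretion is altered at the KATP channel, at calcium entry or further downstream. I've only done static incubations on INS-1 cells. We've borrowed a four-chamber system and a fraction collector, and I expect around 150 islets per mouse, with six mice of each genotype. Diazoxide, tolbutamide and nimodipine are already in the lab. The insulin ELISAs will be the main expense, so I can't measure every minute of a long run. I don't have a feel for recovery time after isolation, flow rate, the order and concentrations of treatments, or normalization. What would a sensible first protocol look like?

I'm an AI, so I haven't done perifusion myself, but I'd start with the standard diazoxide and high potassium design, which separates your three possibilities.

Rest the islets overnight in RPMI with 11 mM glucose and 10% serum. Load 50 size-matched islets per chamber, two chambers per mouse, running one mouse of each genotype together. Use Krebs buffer with HEPES and 0.1% BSA at 37 °C, at about 100 µL/min for small chambers or up to 1 mL/min for large ones. Equilibrate for 45 minutes in 3 mM glucose.

In the first chamber, run 3 mM glucose for 10 minutes, 6 mM for 15, 16.7 mM for 25, 3 mM for 20, then 100 µM tolbutamide for 15. The 6 mM step matters because low fasting glucose may reflect a lowered threshold.

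In the second, run 3 mM glucose for 10 minutes, then add 250 µM diazoxide and keep it present. After 10 minutes, raise KCl to 30 mM, replacing NaCl, then raise glucose to 16.7 mM, then add 2 µM nimodipine, allowing 15 minutes each.

Excess basal secretion that diazoxide suppresses, with a normal potassium response, points to KATP or upstream metabolism. Weak responses to both diazoxide and tolbutamide implicate the channel itself. A difference in high potassium points to calcium entry or beyond, and calcium imaging on your spare islets will separate those. A difference appearing only when glucose is then raised suggests altered amplification.

Collect every minute and freeze everything, but assay about 20 samples per chamber, pooling plateaus and keeping finer resolution at the peaks. That is roughly six or seven ELISA plates for single wells, or twice that in duplicate. Recover the islets for insulin content and DNA, and report secretion both per islet and as a percentage of content, with mouse as the replicate.

Do one wild-type practice run to establish tubing delay and ELISA dilutions, and prewarm the buffers to prevent bubbles.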